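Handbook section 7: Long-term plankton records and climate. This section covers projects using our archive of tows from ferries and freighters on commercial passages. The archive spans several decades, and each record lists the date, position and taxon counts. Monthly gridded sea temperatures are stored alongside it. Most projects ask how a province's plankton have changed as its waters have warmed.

1. Extract sampled cell-months, weighted like your counts, and the full regional grid from one temperature product, so only coverage differs.
2. Fit temperature = month effect + a × centered latitude + b × year + error to both, so slopes are comparable.
3. Compare both estimates of b and their intervals. Offshore, sampling bias can erase or reverse the entire warming signal despite these adjustments.
4. If disagreement persists, restrict conclusions to sampled locations and withhold attribution to regional warming, because your samples may not reflect it.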